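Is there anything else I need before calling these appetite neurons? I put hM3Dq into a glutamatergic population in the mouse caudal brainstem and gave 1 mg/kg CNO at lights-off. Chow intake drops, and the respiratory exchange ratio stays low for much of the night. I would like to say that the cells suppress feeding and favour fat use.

Most people would add CNO-treated mice without the receptor. That checks off-target drug effects, but misses your own neurons being driven hard enough to cause torpor-like suppression, which lowers both readouts. You need a dose series: vehicle, 0.03, 0.1, 0.3 and 1 mg/kg. Get body temperature just before injection and at 2 and 24 hours, and plot energy expenditure hourly, because overnight averages conceal dips. Build your claim on the lowest dose that works without reducing either. It may be around 0.03 mg/kg, although your circuit could differ.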